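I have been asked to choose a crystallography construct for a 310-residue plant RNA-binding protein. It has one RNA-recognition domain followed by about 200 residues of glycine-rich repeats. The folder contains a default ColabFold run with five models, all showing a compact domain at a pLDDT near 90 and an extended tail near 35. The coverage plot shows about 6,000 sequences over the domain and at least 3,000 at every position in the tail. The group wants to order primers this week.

AlphaFold2 gets its evolutionary information from the sequences aligned at each position, so one part of a protein can be well informed while its neighbour has almost nothing. That matters for low-complexity repeats. ColabFold's MMseqs2 search can leave them nearly unaligned, and they then tend to come out as coil in all five models. If I saw coverage collapse at the start of this tail, I would search the unmasked sequence with Jackhmmer and predict again before cutting anything off.

Here the tail never drops below 3,000 sequences. The search has plainly reached the repeats, so missing alignment does not explain their appearance. I would expect little from a second search, and I will use the existing run.

First, I will superpose the five models on the RNA-recognition domain and confirm that they agree about its first and last secondary structure elements.

Second, I will find where pLDDT falls and check that the predicted aligned error plot puts the domain edge in the same place. Any stretch of tail that packs confidently against the domain should stay.

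Third, I will place the end of the construct a few residues beyond that edge. I will also design a version about ten residues longer, since an extra primer is cheap and the exact endpoint can affect solubility and crystallisation.

Fourth, I will suggest a small expression test of both versions, followed by size-exclusion chromatography, before anyone sets up plates.

My note to the group will give the search used, along with depth and pLDDT for each region. It will describe the tail as probably disordered in the isolated protein. That remains a prediction, and it does not tell us what the tail does when bound to a partner, but it is a sound reason to leave it out of a crystallography construct. The primers can be ordered.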